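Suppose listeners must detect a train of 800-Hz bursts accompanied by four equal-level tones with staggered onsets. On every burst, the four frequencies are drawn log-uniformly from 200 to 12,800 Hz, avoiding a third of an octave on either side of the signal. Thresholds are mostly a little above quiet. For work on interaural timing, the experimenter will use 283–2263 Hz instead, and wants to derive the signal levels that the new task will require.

Begin with the draws. With N tones spread over W available octaves, the mean density is N/W. Removing the protected band leaves 5.33 octaves before the change and 2.33 afterward. Nearby energy thus rises by 10 log10(5.33/2.33), or 3.6 dB.

That would be the threshold shift if energy alone limited detection. However, listeners must also separate the repeating signal from the changing tones. With a broad range, most do so easily. Within about three octaves, that advantage largely disappears, and masking approaches that from tones inside the protected band. More confusable neighbors may be responsible, although the mechanism is unsettled. This behavior cannot be deduced from density, and it leads to the following procedure.

1. Measure each listener's quiet threshold Q and broadband threshold B. Existing masking is B − Q.
2. Measure a reference threshold E with the same count, level and timing, but with tones within a third of an octave of 800 Hz.
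3. Estimate the narrow-range, co-located threshold as E. The predicted rise is then (E − Q) − (B − Q) = E − B. Listeners near quiet have the furthest to rise, while heavily masked listeners may barely move, so the spread should shrink.
4. Until E is available, use B + 20 dB for planning. Start staircases above that and leave safe headroom.
5. Interleave both ranges in the same listeners. Add a density control with 4 × 2.33/5.33 = 1.75 tones per burst on average in the narrow range.
6. Compute release as co-located minus separated threshold within each range. Since separated thresholds cannot fall much below quiet, broadband release is limited to about B − Q. Narrowing can make room for tens of decibels of release, without guaranteeing it.

The 20-dB allowance rests on limited evidence, so replace it with pilot values. Expect less if baseline masking is already strong, as when frequencies stay fixed across bursts.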